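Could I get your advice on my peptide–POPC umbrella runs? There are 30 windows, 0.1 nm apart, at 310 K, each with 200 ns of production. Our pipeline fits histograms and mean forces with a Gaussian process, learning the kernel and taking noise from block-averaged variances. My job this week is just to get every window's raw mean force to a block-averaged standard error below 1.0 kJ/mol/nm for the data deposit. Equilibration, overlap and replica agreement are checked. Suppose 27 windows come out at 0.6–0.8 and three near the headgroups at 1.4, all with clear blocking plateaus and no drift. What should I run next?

The first question is whether those three errors will shrink predictably with more sampling. Near the headgroups, peptide side chains can form long-lived contacts with phosphates, and slow reorientation can make a trajectory look better converged than it is. That would usually show up as a blocking curve that keeps climbing, a drifting mean or replicas that disagree. You have excluded all three, so the larger errors look like ordinary consequences of noisier or more correlated forces in that region.

The error should then fall with the square root of production time. Going from 1.4 to 1.0 takes 1.96 times the data, or about 390 ns in total. Stopping at 400 ns would leave you at about 0.99, and because the error estimate is itself noisy, each window would have nearly even odds of missing. At 600 ns you would expect about 0.81, which gives a useful margin.

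Those windows would then be three times longer than their neighbors, but that does not bias their mean forces, since each is an average within its own restrained ensemble. Your Gaussian process takes its noise from the block variances, so it can accommodate the unequal precision. Its learned kernel could affect the smoothness and uncertainty of the fitted profile, but your deposit criterion concerns raw window values, which the fit never touches.

Adding intermediate windows or changing the springs would not be a better use of the time. Overlap is already adequate, new windows do nothing for the raw errors of existing ones, and a different restraint would prevent you from simply pooling the old and new data.

Continue just the three headgroup windows from their checkpoints for another 400 ns each, with unchanged settings, and compute the block errors over the full 600 ns. That costs 1.2 microseconds altogether, and the other 27 windows are finished. I am confident this is the right next run, and all three should very likely land below your limit.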